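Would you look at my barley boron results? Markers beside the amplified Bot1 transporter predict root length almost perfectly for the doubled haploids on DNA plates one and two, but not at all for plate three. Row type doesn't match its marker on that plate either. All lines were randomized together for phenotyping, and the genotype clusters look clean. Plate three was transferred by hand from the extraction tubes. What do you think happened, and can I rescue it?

Plate three's DNA samples are almost certainly mismatched to their line names, most likely during the hand transfer. Two separate traits disagree with their markers on that plate alone, while randomization argues against a phenotyping problem. There is a good chance you can rescue it with the data you have.

1. Test for a systematic error first. Reassign the genotypes as though the plate had been rotated 180 degrees (A1 becomes H12), filled by rows instead of columns, loaded with rows or columns reversed, or shifted by one tube. Check that the right sample sheet was used too. Any blanks or parental controls in unexpected wells may give you the answer immediately.

2. Score each arrangement by agreement between row type and its marker. Wrong arrangements should match about half the time, while the right one should do about as well as plates one and two.

3. If none fits, plot the mismatches on the plate layout. A good stretch followed by a bad one suggests a skipped tube, and bad rows or columns suggest swapped or reversed strips. Remember that half the misplaced samples will still match by chance.

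4. Check the best arrangement against Bot1 and root length only after choosing it, so that you are not using your result to build the correction. Then confirm it by genotyping eight to twelve lines from fresh tissue with enough markers to distinguish them.

5. If there is no pattern, regenotype from the extraction tubes, testing a handful first in case they were also mixed up. Failing that, extract again from retained seed. Doubled haploids breed true, so your root measurements remain usable.

Meanwhile, analyze plates one and two alone, keep the original files and record any relabeling. Don't simply drop the mismatching lines, since many of the remainder will also be wrong. Next time, put a blank in a different asymmetric position on each plate to reveal rotations and swaps.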